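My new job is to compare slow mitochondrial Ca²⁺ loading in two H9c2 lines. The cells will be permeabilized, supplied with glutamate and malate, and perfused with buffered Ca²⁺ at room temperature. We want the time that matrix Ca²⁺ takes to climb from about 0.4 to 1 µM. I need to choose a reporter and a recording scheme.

Permeabilized cells lose their respiratory fuel, but the glutamate and malate replace it.

Slow delivery makes me think about sensitivity, since a gentle input may never carry a concentration into a probe's useful range. This probably explains why the early matrix rise from a resiniferatoxin-induced ER leak needs mito-R-GECO1, while 4mtD3cpv sees ATP responses and misses the leak.

That failure requires Ca²⁺ to linger near rest, around 0.1 µM. Our interval straddles the 0.6 µM Kd of 4mtD3cpv, where it responds well however slowly Ca²⁺ arrives.

I'll use 4mtD3cpv, transfect 48 hours ahead, and collect both channels every 5 seconds. After the usual minimum and maximum ratio calibration, I'll compare crossing times between the lines.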